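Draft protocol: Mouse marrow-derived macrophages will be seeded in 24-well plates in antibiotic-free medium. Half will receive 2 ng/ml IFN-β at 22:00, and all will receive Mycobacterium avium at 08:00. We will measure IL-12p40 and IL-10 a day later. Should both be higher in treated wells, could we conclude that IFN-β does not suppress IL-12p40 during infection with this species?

Comments: The claim covers the treatment in general, but the design samples one schedule, with a ten-hour head start. Cells that meet a regulator long before a challenge may be in a different state when the challenge comes, and can respond in the opposite direction. Your overnight wait could therefore produce a rise that you would wrongly credit to M. avium.

With M. tuberculosis, IFN-β given 8–12 h early enhances IL-12p40 and TNF-α even as IL-10 climbs, yet it suppresses both when given at infection. Priming is an unproven explanation, and whether your organism behaves likewise needs checking. Please revise as follows.

1. Treat separate wells 12, 8, 4, 2 and 0 h before a common infection, with the same washes and harvest time.
2. Measure TNF-α and IL-1β as well, expressing each cytokine relative to matched untreated infected wells.
3. Repeat independently, and do not extend the findings to receptor-deficient cells without testing them.
4. State a conclusion for each schedule, claiming reversal only if simultaneous addition lowers IL-12p40 in the same experiment in which pretreatment raises it.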